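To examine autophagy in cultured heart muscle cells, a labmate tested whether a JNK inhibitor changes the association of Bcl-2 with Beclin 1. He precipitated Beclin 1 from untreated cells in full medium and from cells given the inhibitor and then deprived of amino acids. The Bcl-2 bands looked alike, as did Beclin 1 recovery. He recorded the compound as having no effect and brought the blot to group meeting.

Find out first what amino acid withdrawal does without the drug. Starvation can release Bcl-2 from Beclin 1, so an unchanged band may mean that the inhibitor prevented a large loss. His two samples would look the same whether the compound blocked release completely or nothing happened at all. Nor can he assume that the proteins simply reassociated in the tube, since differences established in cells can outlast an immunoprecipitation.

He should sample several times over a few hours of starvation and choose a point where any decline has finished. Next he needs fed and starved cells, each with vehicle or inhibitor, from at least three independent cultures. For each sample, he should divide Bcl-2 by precipitated Beclin 1 and scale fed vehicle to 1. Subtracting fed from starved then gives about −1 for full release and about 0 for none.

A drop with vehicle that disappears with inhibitor, while the fed values match, supports blocked release. He should also check viability, protein abundance and upstream signaling, because retention alone does not show that the drug stabilizes the complex directly.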